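A tool that reaches only some of its intended cells makes real differences look small. I met this twice in today's reading.

Soon after a mouse heart attack, a fluorescent reporter of fibroblast activation misses most cells that already contain the activation protein, probably because it lags behind. The supposedly negative fraction is therefore full of activated cells, which blurs any comparison with the positive one.

In electroporated mast cell cultures, the gap is in delivery. Cells without the plasmid go on releasing their granules, diluting the introduced gene's effect on the well. One day of drug selection enriches the carriers enough to bring a hidden effect into view.

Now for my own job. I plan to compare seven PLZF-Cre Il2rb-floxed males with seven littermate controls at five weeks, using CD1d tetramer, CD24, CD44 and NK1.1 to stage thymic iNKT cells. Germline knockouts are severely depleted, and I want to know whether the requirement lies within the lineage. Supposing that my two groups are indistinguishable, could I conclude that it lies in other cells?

I'd be letting a genotype stand for the state of every cell, and any that kept their function would pull the groups together. Excision may trail the promoter as the heart reporter seems to trail its protein, and undeleted thymocytes would be my plasmid-free mast cells. I could thus reject a real intrinsic role. Enrichment wouldn't fully rescue me, though, because even deleted cells retain some CD122.

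Normal numbers, stages and subsets are actually the expected outcome of this cross, probably because PLZF-Cre acts late and incompletely and leaves protein behind. I must date the loss by measurement. At each of stages 0 to 3, I'll score deletion and calculate residual CD122 fluorescence as (deleted − background) / (stage-matched control − background). While receptor remains, counts can't separate continued signalling from a requirement already passed, so I'll claim only that iNKT cells tolerate the loss I measure.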